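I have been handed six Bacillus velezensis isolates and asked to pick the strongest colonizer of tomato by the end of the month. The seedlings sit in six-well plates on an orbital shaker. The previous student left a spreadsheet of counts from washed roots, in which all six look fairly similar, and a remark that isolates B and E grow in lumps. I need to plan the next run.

My first instinct is to wash until the lumps are gone, but they could be the very colonization I am supposed to measure. A bulky biofilm can slough off into the wash, leaving an ordinary count. Sonicating the root afterward won't bring those cells back.

I'll therefore allow each root two unhurried dips and photograph spare seedlings in the well and again after dipping.

I also need to know whether B and E are good at reaching another plant. That means twelve seedlings per isolate, plus the spares, colonized for 48 hours. Six get plated immediately. The other six each go into new medium with a sterile partner, as its only source of bacteria, and I'll record which plant is which. After 48 hours at 90 rpm, I'll dip and plate the partners, checking under the microscope that the suspensions are dispersed.

I'll make two rankings of mean log CFU/mm. If B or E leads only on the partners and visibly sheds its coat, I'll lean toward that result. Any claim about soil will have to wait for pots.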